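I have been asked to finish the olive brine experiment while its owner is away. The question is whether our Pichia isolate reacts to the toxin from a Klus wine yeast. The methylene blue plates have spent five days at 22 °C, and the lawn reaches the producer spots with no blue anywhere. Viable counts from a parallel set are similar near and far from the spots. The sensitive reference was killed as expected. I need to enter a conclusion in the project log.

So far I can write only "no killing detected; morphology not assessed." My three measurements share a blind spot, because cells could change shape and still grow normally.

These plates stay on the bench in case a raised white ring appears. Nobody has pinned down the timing, so I will run a known halo-forming pair to set my endpoint. I also need plates carrying the cured producer. Even without a ring, I will measure the elongated-to-normal cell ratio beside each producer and far away. Extra elongation confined to the killer's surroundings would count as a response.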